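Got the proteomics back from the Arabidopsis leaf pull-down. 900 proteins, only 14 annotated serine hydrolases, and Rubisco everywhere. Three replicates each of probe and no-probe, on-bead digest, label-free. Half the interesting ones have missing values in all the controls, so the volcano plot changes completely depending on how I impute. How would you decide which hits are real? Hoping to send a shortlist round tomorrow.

I'd shortlist without imputing, using two groups. For proteins measured in both conditions, require roughly fourfold enrichment and an adjusted p below 0.05 with limma. For those absent from controls, require at least two unique peptides and detection in all three probe samples, then rank by intensity. Call those "probe only", without a fold change, and mark anything near the detection limit as provisional.

Check that match-between-runs isn't supplying the probe identifications, and that controls have comparable Rubisco and endogenous biotinylated proteins, since weak controls create false hits.

A background of 900 proteins is ordinary. Use your 14 hydrolases to sanity-check the cutoffs, and search unannotated hits in InterPro for hydrolase domains.

Send both groups tomorrow as candidates, with inhibitor competition as the follow-up to establish active-site labelling.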